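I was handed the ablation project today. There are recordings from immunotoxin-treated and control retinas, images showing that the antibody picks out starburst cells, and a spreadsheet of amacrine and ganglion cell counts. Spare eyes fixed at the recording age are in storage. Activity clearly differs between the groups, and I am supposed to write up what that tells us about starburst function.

These data come from living cells taking up toxin, so my staining images can't tell me which ones died. Horizontal cells could be as depleted as starbursts, even with photoreceptors and most ganglion cells intact. That may vary by preparation, and nobody has looked here. I need full-depth sections at matched eccentricity, stained with ChAT and calretinin after checking labeling in controls. I'll compare 1 − (treated density / control density) class by class, backing up surprises with calbindin. Until then, I'll write "effect of treatment," and that stays if another class is substantially depleted.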